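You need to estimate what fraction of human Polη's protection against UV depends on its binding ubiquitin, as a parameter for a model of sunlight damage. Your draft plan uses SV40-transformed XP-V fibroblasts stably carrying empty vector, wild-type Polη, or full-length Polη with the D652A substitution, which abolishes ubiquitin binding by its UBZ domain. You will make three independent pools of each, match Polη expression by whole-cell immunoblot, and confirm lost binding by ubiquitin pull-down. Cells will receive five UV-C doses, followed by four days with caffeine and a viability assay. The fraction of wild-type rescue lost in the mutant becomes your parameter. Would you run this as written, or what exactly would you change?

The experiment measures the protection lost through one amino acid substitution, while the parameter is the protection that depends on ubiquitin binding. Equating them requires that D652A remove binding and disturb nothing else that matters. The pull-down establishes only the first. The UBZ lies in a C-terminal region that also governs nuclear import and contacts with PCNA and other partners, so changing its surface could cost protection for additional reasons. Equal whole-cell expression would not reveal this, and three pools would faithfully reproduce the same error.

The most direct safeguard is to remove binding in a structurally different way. The planned mutant is full-length, so the disabled finger remains attached. Might its presence be part of the trouble? Another substitution would also leave a damaged finger in place, and two alleles could agree through a shared artefact. Deleting the domain separates these possibilities. If a protein with no UBZ rescues better than D652A, lost binding cannot readily explain the point mutant's extra defect.

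One would ordinarily expect the larger change to do more harm, and only experimental evidence, so far limited, suggests otherwise. With Polη, UBZ point mutants can reach chromatin poorly, while residues 1–511 supplied with a nuclear localization signal tend to rescue considerably better. Why is unresolved. That truncation also removes the last PCNA-binding box and other partner sites, so it does not isolate ubiquitin binding perfectly.

Add three expression-matched pools of Polη 1–511 with a nuclear localization signal, and derive the parameter from them if they outperform D652A, which risks exaggerating the dependence. Control for the missing PCNA-binding box with a full-length protein mutated only there, and blot chromatin fractions to see whether the point mutant is depleted.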